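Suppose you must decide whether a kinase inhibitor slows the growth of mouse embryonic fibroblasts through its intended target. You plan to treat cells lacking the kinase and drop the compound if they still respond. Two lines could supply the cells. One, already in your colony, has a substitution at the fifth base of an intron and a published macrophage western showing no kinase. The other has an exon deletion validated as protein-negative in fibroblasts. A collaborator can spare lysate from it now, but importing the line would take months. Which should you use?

Question 1. Why is the published western not enough to justify the line you already have?

Your decision assumes that the treated fibroblasts contain no target. If some remains, a response could be on-target, and you might discard a good compound. The western shows only that one assay found nothing in macrophages, while the mutation leaves the coding exons intact. A mouse splice-donor mutant with such a report can still show protein in embryonic fibroblasts, with or without stimulation. The Atchoum allele of GCN2 does, probably because some of its transcripts still yield protein. Many splice mutants are effectively null, however, so your line's status is simply unknown.

Question 2. What should you do before choosing?

Ask the collaborator for the deletion fibroblast lysate. Prepare your own lysates from splice-mutant fibroblasts, both untreated and exposed to the inhibitor under the conditions of the growth assay. Load equal amounts of these and the deletion lysate on one gel, beside serial dilutions of wild-type fibroblast lysate. The dilutions confirm that the assay works and show how little kinase it can detect.

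Probe for total kinase with an antibody that recognises a region outside any skipped exons. A phospho-specific antibody is unsuitable, especially as an inhibitor may remove the phosphorylation while leaving the protein in place.

Question 3. How does the blot settle the choice?

If the band appears in all three genotypes, it probably reflects cross-reactivity, and you need another antibody before deciding. If it appears only in wild type, use your existing line and state the detection limit with your verdict on the compound.

If the splice mutant has a band that the deletion lacks, treat the allele as leaky. That protein is not necessarily full-length or functional, and changing lines may not alter the growth result, but you could no longer argue that the target was absent. In that event, import the deletion line and judge the compound in its cells.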